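Things that cling together get measured as one, so they seem both scarcer and bigger than they are. My favourite example comes from gene delivery. Purifying a vector removes serum proteins that keep its particles apart, and they cluster, probably by their sugar coats. Light scattering then reports a particle several times the true size. Two batches can differ merely in how they have clumped, which brings me to your project.

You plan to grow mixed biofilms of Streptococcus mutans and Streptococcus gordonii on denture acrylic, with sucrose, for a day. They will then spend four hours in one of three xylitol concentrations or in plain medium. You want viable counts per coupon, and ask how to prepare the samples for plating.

You too will be comparing objects from samples with different chemical histories. Your colony is the scattering particle, and xylitol, like purification, may change how many units it represents. In pure S. mutans biofilms it can cause sonication resistance within four hours, apparently through a lectin that secures cells to the matrix. If your mixture behaves likewise, which needs testing, you would overestimate killing.

Adding serum helps the vectors, but your cells need shaking loose. Please sonicate ice-cold pilots from every dose and the control for 4, 8, 12 and 16 ten-second cycles, examining at least three fields each for aggregates. Find the most stubborn condition, and give all coupons the shortest routine that disperses it. Check in the controls that neither species loses viability at that setting.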